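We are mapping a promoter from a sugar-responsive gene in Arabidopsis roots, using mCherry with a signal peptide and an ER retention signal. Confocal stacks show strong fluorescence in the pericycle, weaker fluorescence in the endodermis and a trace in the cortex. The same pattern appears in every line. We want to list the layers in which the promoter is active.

Start with the sources of a cell's fluorescence. After background subtraction,

signal = ER protein + locally made free protein + imported free protein.

ER protein generally stays in its cell. Some mCherry may miss the ER, possibly through incomplete targeting or an internal start codon, although the cause is unproven. This small protein crosses plasmodesmata and becomes scarcer with distance. A silent cell can thus glow in every line, and brightness cannot separate import from graded transcription.

Location separates the terms, because ER protein is excluded from the nuclear interior and free protein enters it. It follows that we should image thin sections through endodermal and cortical nuclei at high magnification, exposing for those cells. A network with a ring around a dark nucleus counts as expression, unless inherited through division. Nuclear and cytoplasmic signal alone, declining away from an ER-labeled pericycle, counts as probable import.

We list only layers with clear ER signal. Since import could hide weak expression, we check the boundary with RNA in situ hybridization or ER-targeted YFP.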